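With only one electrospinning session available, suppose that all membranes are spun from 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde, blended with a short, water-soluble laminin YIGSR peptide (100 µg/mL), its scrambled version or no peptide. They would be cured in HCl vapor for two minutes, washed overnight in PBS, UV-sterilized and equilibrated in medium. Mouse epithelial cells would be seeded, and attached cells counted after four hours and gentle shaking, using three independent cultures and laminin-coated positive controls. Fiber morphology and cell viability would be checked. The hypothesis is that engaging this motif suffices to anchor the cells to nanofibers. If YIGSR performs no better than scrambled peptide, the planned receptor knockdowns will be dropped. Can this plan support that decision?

The decision hangs on a negative result, so let's see what could make YIGSR and scrambled look alike even if the motif works. Residual glutaraldehyde could harm the cells, but you're washing and checking viability. The fibers could swell or fuse, but you're checking morphology. And the laminin control tells us whether these cells can attach within four hours.

Is there enough peptide? At 100 µg/mL against 100 mg/mL of polymer, it's about 0.1% by weight. That works out to roughly a thousand molecules per square micrometer in the outermost nanometer of a fiber. That could be enough, provided it stays there.

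So what holds it? Glutaraldehyde is the obvious candidate, but HCl vapor drives it to form acetals with the vastly more abundant PVA hydroxyls. YIGSR has no lysine, only its terminal amine, which is protonated in acid, and any simple imine that does form can hydrolyze. Attraction to poly(acrylic acid) will be largely screened in PBS. Curing the fibers, then, doesn't necessarily attach the peptide.

Could it just be trapped? It's only about 600 daltons, in a water-swollen fiber perhaps a few hundred nanometers across. Even if diffusion were ten thousand times slower than in water, it would cross that distance in seconds, and you're washing overnight. Some might be bound, but I'd expect much of it to leave, and untethered peptide can't anchor a cell anyway. Both membranes could end up as essentially plain PVA while every control looks fine.

With one spinning session, I'd rather attach the peptide afterward. The poly(acrylic acid) already supplies carboxyls, in more than a hundredfold excess over your planned peptide, and spare pieces would let you repeat the coupling without spinning again.

So no, as written, a null result wouldn't justify dropping the knockdowns. Spin everything peptide-free, cure and wash it, then use EDC/NHS to couple YIGSR or its scramble through a short glycine spacer, leaving the no-peptide pieces activated and quenched. Before seeding, confirm that both peptides remain at adequate, comparable levels on fully washed and sterilized pieces, for example by amino acid analysis. Only then let a tie with scrambled cancel the knockdowns.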